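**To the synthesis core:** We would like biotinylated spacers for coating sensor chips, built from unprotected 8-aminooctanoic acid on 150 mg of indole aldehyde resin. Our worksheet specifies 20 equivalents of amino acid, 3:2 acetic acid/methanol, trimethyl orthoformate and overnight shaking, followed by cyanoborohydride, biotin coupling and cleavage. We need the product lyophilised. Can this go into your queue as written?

**Reply:** When we review a condensation, we check whether anything included to take up water could also react with the components being joined. If so, it may drive the desired reaction while draining its ingredients, and every later step inherits the deficit.

On your worksheet that ingredient is the orthoformate. It may consume some amine or cap aldehyde sites as acetals, although the cause hasn't been pinned down. With this resin and solvent it gives a low loading, so you would receive little spacer, and repeating the biotin coupling would not recover it.

We propose keeping your unprotected amino acid and acidic solvent, which work well together, and drying with 5 g of 3 Å molecular sieves instead. Expect something like a threefold gain in loading. We would dissolve the amino acid in 7.5 mL of acetic acid, add it to the resin and sieves in 5 mL of dry methanol, and shake for 18 hours at 37 °C. We would then decant the resin from the sieves and reduce it with 30 equivalents of NaBH3CN for 18 hours, vented in our hood. Please approve the change to sieves and we will book the run.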